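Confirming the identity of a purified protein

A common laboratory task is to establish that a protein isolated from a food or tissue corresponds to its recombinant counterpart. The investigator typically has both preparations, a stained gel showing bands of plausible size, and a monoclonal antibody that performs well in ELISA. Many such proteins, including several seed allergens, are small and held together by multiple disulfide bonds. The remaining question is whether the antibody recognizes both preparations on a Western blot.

A blot signal depends on whether an epitope is recognizable after sample preparation, and this can differ between natural and recombinant forms. Monoclonal 1C4, for example, detects non-reduced recombinant Ara h 2, yet can miss the natural protein from roasted peanuts entirely unless it is reduced. Disulfides and ELISA performance therefore do not justify omitting reductant, and a recombinant control cannot validate that choice.

Reduce by default for this pair. For an unvalidated pair, proceed as follows.

1. Make 4× buffer containing 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol and a trace of bromophenol blue, with and without 300 mM DTT.
2. Split each preparation between the buffers, using three volumes of sample to one of buffer. Heat at 95 °C for 10 minutes.
3. Load 2 µg per lane on duplicate gels, keeping the treatments apart.
4. Stain one with Coomassie and blot the other.
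5. Adopt the condition that reveals the natural protein.

The behavior of 1C4 is unexplained and may not generalize. Some antibodies need intact disulfides, which is why both conditions are tested.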